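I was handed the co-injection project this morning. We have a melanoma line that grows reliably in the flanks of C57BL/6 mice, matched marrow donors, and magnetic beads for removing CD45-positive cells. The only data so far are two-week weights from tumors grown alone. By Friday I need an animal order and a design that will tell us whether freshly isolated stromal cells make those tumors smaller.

My instinct is to match the tumor cells one for one and add more stroma if nothing happens. That could bury the effect. Suppression that is clear at one stromal cell per ten tumor cells can become slight at parity and vanish at two per tumor cell. I will build the design around the low dose.

First, I will flush the marrow, deplete CD45-positive cells, and use the remainder fresh. Further purification can wait.

Second, every mouse will get 10⁶ melanoma cells, mixed with zero, 10⁵, 10⁶, or 2 × 10⁶ stromal cells. I need about twelve mice per group and will weigh tumors around day fourteen. My primary comparison is 10⁵ against zero. If space permits, I will add 3 × 10⁴, since the optimum could be lower.

Third, I will test specificity with 10⁵ CD45-positive cells, and confirm the best stromal dose in an independent experiment.

Fourth, with a working dose established, I will fractionate by CD31 and CD105. I expect activity among CD31-negative cells, particularly those also lacking CD105.

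Fifth, I will measure Ly6G-positive cells in the tumors, because they tend to rise with suppression, and the effect appears to need them while not requiring T cells. Removing them can itself shrink tumors, so I need four groups: depleting antibody and isotype control, each with and without stroma.

If I find very few stromal cells after several days, I will not take that as a reason to inject more. They may act early.

The evidence for this dose response is thin and findings elsewhere are mixed, so I am keeping the higher doses to check it in our hands. Any negative conclusion will name the doses tested, and I will make no claims about treating established tumors.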